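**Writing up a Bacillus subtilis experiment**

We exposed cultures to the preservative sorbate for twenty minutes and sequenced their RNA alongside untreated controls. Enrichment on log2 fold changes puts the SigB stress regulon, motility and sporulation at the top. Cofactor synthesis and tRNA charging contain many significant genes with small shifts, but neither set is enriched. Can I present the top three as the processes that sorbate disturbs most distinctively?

**Accepted answer**

Your three leaders all swing widely under many conditions, whereas tRNA charging usually moves much less. Its small shift could be the more exceptional one.

Measure that habitual variability, or transcriptional plasticity, in hundreds of varied B. subtilis samples. Use each gene's standard deviation of log expression, with the trend against mean expression removed and the average restored. Then regress log absolute log2 fold change on log plasticity by LOESS, treating significant induced and repressed genes separately. Rerun enrichment on sign × (10^residual + 10^(mean fit)). Leaders that vanish may still respond, but only as their plasticity predicts.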